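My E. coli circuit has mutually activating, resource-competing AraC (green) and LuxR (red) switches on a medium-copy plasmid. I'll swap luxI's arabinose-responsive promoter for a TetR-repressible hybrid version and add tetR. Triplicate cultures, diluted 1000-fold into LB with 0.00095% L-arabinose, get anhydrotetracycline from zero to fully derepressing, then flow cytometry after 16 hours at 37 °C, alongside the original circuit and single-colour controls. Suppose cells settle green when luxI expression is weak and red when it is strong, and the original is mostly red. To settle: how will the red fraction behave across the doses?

Anhydrotetracycline releases TetR from the hybrid promoter, allowing more LuxI and hence more of the homoserine lactone that activates LuxR. Dose therefore sets the strength of the green-to-red link.

The hybrid may differ in strength from the original promoter, but every dose uses the same sequence. That could shift the midpoint or plateau without creating or reversing the trend, and the original circuit will reveal any offset.

The red fraction should rise with dose. Cultures should be mostly green without anhydrotetracycline, mixed at intermediate doses, and increasingly red as that switch takes the shared resources. At full derepression the fraction should level off, probably near the original's mostly red state.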